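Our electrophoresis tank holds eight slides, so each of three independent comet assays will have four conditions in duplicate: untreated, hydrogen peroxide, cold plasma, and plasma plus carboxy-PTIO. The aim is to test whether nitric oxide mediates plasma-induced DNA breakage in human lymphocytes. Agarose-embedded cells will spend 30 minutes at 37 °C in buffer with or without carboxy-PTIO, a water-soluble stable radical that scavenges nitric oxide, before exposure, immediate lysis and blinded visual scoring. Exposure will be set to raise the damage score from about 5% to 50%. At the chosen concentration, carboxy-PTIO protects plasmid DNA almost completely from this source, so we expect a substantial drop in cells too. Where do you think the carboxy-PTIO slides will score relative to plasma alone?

The assay should be able to show protection. A rise from 5% to 50% leaves room for movement either way, blinding limits scoring bias, and immediate lysis minimises repair. Running all conditions together also removes electrophoresis differences from each comparison.

The expectation of a drop, however, rests on the plasmid result. There, scavenger and DNA share one solution, and carboxy-PTIO can intercept short-lived radicals as well as nitric oxide. In lymphocytes, the DNA lies behind membranes that a charged scavenger may cross poorly, while plasma-generated peroxide enters readily. Nitric oxide could still be captured outside, but that reaction yields nitrogen dioxide, itself a damaging oxidant. Protection therefore need not carry over.

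The preincubation matters more. Living cells will spend 30 minutes at 37 °C with a redox-active radical that can react with cellular reductants and disturb antioxidant defences. It could thereby cause breaks or sensitise cells to plasma, though reported effects vary between cell types and assays, from damage to none or even protection. A plasmid has no metabolism or nucleases, so its survival cannot exclude this, and immediate lysis will preserve any breaks present before exposure.

None of the four conditions measures that effect. A score near 50% could mean either that nitric oxide is irrelevant or that real protection was cancelled by the scavenger's own damage. A higher score would be similarly ambiguous. Although the tank is full, the peroxide slides are dispensable, since plasma exposure set to give 50% already shows that each run detects breaks.

I would expect the carboxy-PTIO slides to score about as high as plasma alone, and quite possibly higher, although the direction cannot be known beforehand. In all three assays, the peroxide pair should be replaced with carboxy-PTIO without plasma, incubated identically, so that the plasma-induced increase can be compared with and without scavenger.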